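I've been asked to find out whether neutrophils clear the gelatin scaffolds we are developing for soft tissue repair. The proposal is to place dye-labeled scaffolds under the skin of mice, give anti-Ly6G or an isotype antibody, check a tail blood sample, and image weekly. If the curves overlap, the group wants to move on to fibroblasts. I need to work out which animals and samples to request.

An implant can hold neutrophils when the blood has almost none. In subcutaneous hyaluronic acid cryogels in young mice, antibody treatment can leave about a sixth of the usual number. Those gels degrade nearly normally, yet hardly degrade without the phagocyte oxidase. Perhaps the survivors make enough oxidant, or perhaps macrophages do. I don't know that gelatin behaves this way, so overlapping curves would need three follow-ups.

First, and most important, I'll count neutrophils in the scaffold and surrounding tissue in both antibody groups, on day 1 and around the time controls lose half their signal. The antibody hides surface Ly6G, so I need intracellular staining. Finding neutrophils in treated mice leaves their role unresolved. If only controls have them, I'll use an independent marker to verify absence throughout degradation. These counts tell me only whether I can interpret the depletion.

Second, I'll test function. I'll follow 30 μl fluorescent scaffolds for two months in gp91phox-deficient males aged 6–8 weeks, with controls matched for sex, age and background, dividing each signal by its day 3 value. A stall would show oxidase dependence, but macrophages carry that enzyme too.

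Third, I'll remove cells and let them return, using 1000 cGy followed by syngeneic, lineage-depleted marrow. I'll sample implants on days 5, 16, 21 and 26, and nonirradiated controls on days 5 and 16. Hyaluronic acid gels start degrading at about three weeks, as neutrophils arrive. Similar timing here wouldn't identify the cell, because irradiation also strips out many implant macrophages.

If we need a named lineage, I'll delete gp91phox separately in neutrophils and in monocytes and macrophages. Slowing implicates that lineage, while no change excludes neither. Intraperitoneal clodronate is no shortcut, since it barely touches macrophages in the hyaluronic acid implants.

I'll request mice for the counts and both functional tests, and put the fibroblast work on hold.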